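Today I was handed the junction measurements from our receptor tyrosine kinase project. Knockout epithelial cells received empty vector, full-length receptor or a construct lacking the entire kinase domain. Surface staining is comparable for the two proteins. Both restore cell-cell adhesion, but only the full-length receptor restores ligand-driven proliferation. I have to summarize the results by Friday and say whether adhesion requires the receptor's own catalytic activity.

Could leftover activity explain the adhesion rescue? I would ask that of a point mutant such as LKB1 K78I, which reportedly keeps around a tenth of its activity and can satisfy undemanding responses. Our construct has no kinase domain at all, so it has no catalysis to leak. I can read the rescue at face value without ordering another mutant.

I will calculate (deletion − empty vector)/(full length − empty vector) for adhesion in each independent experiment, then plot the mean and its uncertainty beside the surface staining. I will score proliferation separately in the same way. A value near one means full rescue, and a value near zero means none.

The proliferation result needs modest wording, because removing a whole domain also removes binding surfaces. I can say only that proliferation requires that region. This does not weaken the answer I was asked for. My summary will say that the receptor supports adhesion in these cells without its own kinase activity.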